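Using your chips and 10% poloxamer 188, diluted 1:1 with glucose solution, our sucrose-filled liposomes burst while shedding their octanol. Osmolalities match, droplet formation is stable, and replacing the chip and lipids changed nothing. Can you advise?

I'd suspect the poloxamer first. Your dilution gives 5%, which without glycerol can rupture liposomes as the octanol pulls away, possibly through interfacial tension gradients. It works in some labs, so check by comparing dye retention at 5% and 0.1% w/v outside, at equal osmolality.

- Check that your osmolality match refers to the finished mixture, since poloxamer in water halves the glucose concentration. If it doesn't, use double-strength glucose for the 1:1 mix and adjust until the outside is 10 to 20 mOsm/kg above the inside, which prevents swelling.
- If octanol stays attached at 0.1%, try slower flow (about 1 mm/s) in a channel slightly shallower than the droplets, more lipid or negative charge, or one minute at 2,000 × g.
- If bursting clusters at one spot in the channel, reduce the outer flow to lower the shear.

Should it persist, try 15% glycerol in both aqueous phases or another poloxamer lot, and send us a video with your recipes and flow settings.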